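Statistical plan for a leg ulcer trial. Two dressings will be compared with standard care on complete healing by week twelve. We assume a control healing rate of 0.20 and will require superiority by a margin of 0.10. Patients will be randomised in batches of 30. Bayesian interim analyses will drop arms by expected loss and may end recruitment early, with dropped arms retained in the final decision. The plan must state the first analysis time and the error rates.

An error rate taken straight from a single-stage calculation could understate our chance of endorsing an ineffective dressing. In a simulated design with this structure, dropping by expected loss raises familywise type I error even though the total and the final decision rule do not change. The rise can be around half the original rate when dropping starts a third of the way through. The appropriate timing depends on the design, so we will determine our own.

First, we will simulate a single-stage trial at maximum size. It must have type I error below 5% and type II error below 20%, and we will revise the size or margin until it does.

Second, and most importantly, we will fix that total, switch dropping on from the earliest planned analysis, and simulate at least 5,000 trials with healing at 0.20 in every arm. Familywise error is the proportion endorsing either dressing. If it is below 5%, the first stage is large enough. Otherwise we will add 30 patients to the first stage, taking them from later stages, and repeat until it is. We accept that this may commit a third or more of the patients before any adaptation, and that error may remain above its single-stage value.

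Third, we will confirm power above 80% under the benefit the trial is intended to detect.

Fourth, we will set the stopping threshold, meaning the expected gain in the probability of a correct decision required to recruit 30 more patients. Other tuning orders might serve equally well. We will replay stored null and alternative trials over a grid of thresholds and select the largest satisfying both error limits.

Finally, we will validate the complete design on 5,000 new trials per scenario. We will register the first analysis time and error rates from the design that passes.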